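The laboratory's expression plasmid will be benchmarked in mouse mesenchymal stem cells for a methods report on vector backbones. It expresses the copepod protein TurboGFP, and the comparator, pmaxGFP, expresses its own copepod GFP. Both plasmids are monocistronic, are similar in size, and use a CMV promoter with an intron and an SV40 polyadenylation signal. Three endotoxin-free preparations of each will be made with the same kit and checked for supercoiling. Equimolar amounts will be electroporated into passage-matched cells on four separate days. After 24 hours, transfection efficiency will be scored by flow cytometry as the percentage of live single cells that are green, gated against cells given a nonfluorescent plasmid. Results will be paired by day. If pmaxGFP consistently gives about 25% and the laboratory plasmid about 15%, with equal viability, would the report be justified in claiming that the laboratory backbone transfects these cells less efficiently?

A cell counts as green only if it takes up plasmid, expresses it and accumulates enough mature protein to cross the gate. To blame the backbone for a lower percentage, I need the other contributors to that chain to be comparable.

Most of them are. Three endotoxin-free preparations checked for supercoiling make a bad batch unlikely. Similar sizes and equimolar doses match both copy number and approximate DNA mass. Pairing by day handles variation in the cells and electroporation, and equal viability argues against selective killing. I would believe that the gap between 25% and 15% is reproducible.

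The reporter, however, changes whenever the backbone does. Both proteins are copepod GFPs, so they may behave similarly, but shared ancestry does not establish equal signal in these cells at 24 hours. Small sequence differences can affect translation, folding, maturation or stability. The nonfluorescent control tells me where background ends, but cannot tell me how many transfected cells remain hidden within it.

Could that account for ten percentage points? Electroporation delivers widely varying amounts of DNA, and mesenchymal stem cells are appreciably autofluorescent, so dim expressers can merge with the negatives. Suppose both plasmids reach identical cells, but one reporter gives half the signal. If two fifths of the pmaxGFP positives are dim enough for that halving to put them below the gate, 25% becomes 15% with no difference in backbone performance. Well-separated positive peaks would make this less plausible, but the percentages do not establish such separation, and more replicates would simply repeat any bias.

I cannot tell whether the reporter explains much of the gap or none of it, and the backbone may truly be worse. Since backbones are the subject of the report, that ambiguity justifies one cloning step. I would put the pmaxGFP coding sequence, with its translation start context, into the laboratory backbone and repeat the comparison. Until then, I would claim only that the laboratory construct yields fewer detectably green cells at 24 hours.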